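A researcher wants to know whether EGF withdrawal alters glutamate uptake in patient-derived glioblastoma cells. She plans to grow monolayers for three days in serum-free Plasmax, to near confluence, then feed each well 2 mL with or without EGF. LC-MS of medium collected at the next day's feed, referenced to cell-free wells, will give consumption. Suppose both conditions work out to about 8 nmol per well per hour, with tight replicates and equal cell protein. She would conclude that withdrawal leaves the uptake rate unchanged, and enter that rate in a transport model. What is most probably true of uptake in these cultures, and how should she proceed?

Two conditions giving the same consumption could mean equal transport, but they would also agree if both ran out of substrate, so I should check the supply. Plasmax contains roughly 100 µM glutamate, which makes about 200 nmol in 2 mL. At 8 nmol per hour for 24 hours, the cells removed 192 nmol. That is essentially everything she gave them.

This changes how I read the tight replicates. A well that cleared its glutamate in four hours and one that took sixteen would return the same apparent rate, with scatter reflecting little more than pipetting. Equal protein argues against a difference in biomass, and the cell-free wells account for evaporation and chemical changes, but neither reveals when consumption stopped. Glioblastoma cells can also release glutamate through cystine exchange, so disappearance measures net uptake. Release cannot rescue the interpretation, since it would make the true influx higher still.

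I am therefore quite confident that both cultures nearly exhausted their glutamate, which she can confirm from the residual concentrations in her LC-MS data. Because uptake slows as substrate falls, the initial rate very probably exceeds 8 nmol per hour in both conditions, perhaps severalfold. Withdrawal could have raised it, lowered it or left it alone, and this endpoint cannot tell me which.

She should treat the figure as a lower bound and keep it out of the model. I would repeat the experiment with the same duration of EGF withdrawal, then give fresh medium and sample over the first minutes to few hours, fitting only the interval before roughly a fifth of the glutamate has gone. That slope, normalized to protein and labeled as net uptake at the measured concentration, is the rate to compare and model.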